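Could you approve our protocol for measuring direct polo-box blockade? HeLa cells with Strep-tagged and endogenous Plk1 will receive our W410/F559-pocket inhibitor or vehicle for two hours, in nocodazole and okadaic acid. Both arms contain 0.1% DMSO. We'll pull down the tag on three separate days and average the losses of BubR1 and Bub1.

Many would ask about solvent effects, but your DMSO is matched. What remains is that everything the inhibitor does gets counted as one action, including any effect on a neighbouring process. Neuroscientists face this with S0859, a transporter blocker that can also block GABA-A receptors, which no vehicle control reveals.

Both your partners need priming by Cdk1, whose activity probably drops when Plk1 is inhibited. They can lose a third to over half of their recovery without competition, even under your conditions, so their average could flatter the compound. This isn't seen consistently across labs, so check it with two changes.

Make self-primed PBIP1/CENP-U your readout, dividing its phosphorylated band by bait and confirming that this form survives in the input. Also run F559D bait, after verifying peptide binding and resistance in vitro. PBIP1 should stay bound to it, and any BubR1 or Bub1 that comes off cannot count as direct blockade.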